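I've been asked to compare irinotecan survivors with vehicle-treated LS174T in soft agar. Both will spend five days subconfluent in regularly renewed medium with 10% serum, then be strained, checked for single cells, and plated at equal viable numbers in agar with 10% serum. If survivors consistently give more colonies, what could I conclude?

Clumps masquerading as colonies are the obvious worry, but the single-cell check handles that. I also notice a culture period ahead of a standard test, and cells can carry such a period with them. Wheat leaves frozen in the laboratory predict hardiness differently depending on the winter they have already experienced.

The danger with LS174T is that five days in 3% serum nearly eliminates colonies, even in full-serum agar, making survivors look better than they are. That requires a spell in reduced serum, and my cells never have one. My vehicle arm is already both serum-matched and a full-serum control.

I could conclude that the surviving population has greater anchorage-independent growth under these conditions. I'll plate the pair in triplicate, score at 10 to 20 days, and report treated minus vehicle efficiency.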